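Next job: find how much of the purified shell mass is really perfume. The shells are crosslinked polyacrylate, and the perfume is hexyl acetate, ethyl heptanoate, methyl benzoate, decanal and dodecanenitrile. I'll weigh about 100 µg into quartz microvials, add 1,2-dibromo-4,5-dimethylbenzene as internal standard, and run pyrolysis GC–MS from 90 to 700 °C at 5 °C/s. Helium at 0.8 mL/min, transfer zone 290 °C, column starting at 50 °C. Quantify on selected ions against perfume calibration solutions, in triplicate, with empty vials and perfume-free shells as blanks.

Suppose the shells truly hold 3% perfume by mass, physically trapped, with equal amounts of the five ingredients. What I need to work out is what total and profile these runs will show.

The 700 °C endpoint is hot enough to crack esters and decanal, so does the perfume ever experience it? This is a ramp lasting about two minutes, with helium carrying vapour away throughout. The five ingredients boil at roughly 170 to 280 °C and will escape as the shells warm and become permeable. Anything held more tightly comes out when the polyacrylate breaks down, at roughly 350 to 450 °C. Even there, the few seconds before it leaves the hot zone are too short for much decomposition or reaction. Serious losses would require the perfume to stay behind well after the polymer trapping it had gone. The 290 °C transfer zone is mild, and the calibration solutions pass through it too.

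The runs should therefore show about 3% total perfume, or 3 µg per 100 µg of shells. After calibration, each ingredient should come to about 0.6 µg, which is 0.6% of the shell mass and 20% of the perfume. Raw peak areas will differ because the selected ions respond differently, but the calculated profile will be even within replicate scatter.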